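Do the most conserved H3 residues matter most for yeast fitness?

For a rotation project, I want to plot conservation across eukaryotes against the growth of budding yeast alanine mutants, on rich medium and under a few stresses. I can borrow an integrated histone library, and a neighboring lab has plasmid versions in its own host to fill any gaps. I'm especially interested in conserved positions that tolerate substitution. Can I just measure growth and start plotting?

You can make an exploratory plot, but keep the two sources separate. Some histone alleles behave differently in them. Several grow worse on plasmids in a new host, on formamide and even rich medium, while some lose mild sensitivities and at least one loses strong caffeine and hydroxyurea sensitivity. Several others keep their strong sensitivities, so no single correction will line the sets up. A position could look tolerant simply because of the strain you picked.

There is no verdict on which source is closer to the truth. Extra mutations in the stocks, plasmid dosage and host background are all possible contributors. For each residue your argument depends on, do the following.

1. Obtain a verified haploid in which a marker replaces HHT2-HHF2.
2. Integrate the mutant cassette there with a different marker. Make a parallel strain with the wild-type cassette, which will be your fitness reference.
3. Confirm that the old marker is gone and the new one present, and run PCR across both flanks.
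4. Cross in the deletion of HHT1-HHF1, leaving the cassette as the sole source of H3 and H4.
5. Measure several independent, sequence-confirmed integrants beside the reference.
6. Cross them and check that any growth defect segregates with the allele.

If you would prefer to work from a library stock, mate it to a known haploid of the same background that lacks the same H3-H4 locus. Dissect roughly 10 to 20 tetrads alongside a control cross, and spot both mutant and wild-type progeny. With normal spore survival and a phenotype that tracks the marked allele, you can use those progeny. If most spores die whatever their genotype, or the phenotype separates from the allele, build the strain anew.

For your rotation, survey with the library, then reintegrate the apparently tolerant conserved positions and a few sick ones, and base your residue-level claims on those strains.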